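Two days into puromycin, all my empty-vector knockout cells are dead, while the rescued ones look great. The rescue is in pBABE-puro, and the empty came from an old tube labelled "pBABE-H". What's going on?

My bet is that "pBABE-H" is pBABE-hygro. Those cells would have no puromycin resistance, and dying within two days is just what you'd expect.

To confirm, check the lab's plasmid records and send the tube for whole-plasmid sequencing, which also tells you whether it's really empty. For a same-day answer, run a diagnostic digest chosen from the two maps.

- If it's hygro, get verified empty pBABE-puro from a labmate or Addgene. Selecting the control with hygromycin would do for a pilot, but the lines would have different selection histories.
- If it's puro, delivery probably failed, perhaps because the old DNA was degraded. Retransform, make a fresh prep and repeat with a GFP vector alongside to check delivery.

For the repeat, make the empty and rescue lines side by side from the same knockout passage. Start your usual puromycin dose about 48 hours after infection, and include an uninfected well so you know when selection is complete. Freeze some of your current rescued cells as a backup.

Don't read this as evidence that your gene rescues survival. That would only be worth pursuing if the same verified empty puro virus gave healthy resistant parental cells but repeatedly failed in the knockout. In that case, start with a kill curve on both lines.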